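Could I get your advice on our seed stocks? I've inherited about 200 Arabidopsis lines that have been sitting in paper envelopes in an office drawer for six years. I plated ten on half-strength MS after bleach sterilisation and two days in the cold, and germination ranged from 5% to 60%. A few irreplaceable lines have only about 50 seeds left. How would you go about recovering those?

Your chances are good, since even 5% of 50 seeds gives two or three plants. I'd leave the precious lines untouched until you have tested a gentler method, because bleach can finish off aged seed.

1. Move the stocks into an airtight box with silica gel, then store it at 4°C. Let it warm up before opening.

2. Choose two or three poor lines with plenty of seed. Compare your current method with a milder sterilisation, about five minutes in 0.5 to 1% sodium hypochlorite followed by five rinses, and with unsterilised seed on damp filter paper. Include fresh wild type as a control.

3. Plate the sterilised seed on half-strength MS with 1% sucrose, with and without 10 µM GA3. Sucrose supports weak seedlings, and GA sometimes helps sluggish seed, although it cannot revive dead embryos. Leave out any selection agent.

4. Stratify for three or four days, then move to about 22°C under long days. Keep the plates for three to four weeks, because old seed often comes up late.

5. Use the best treatment on 10 to 15 seeds of each irreplaceable line, spaced over two plates so one fungus cannot take them all. Move germinated seeds off GA promptly, and transplant at about four true leaves under a humidity dome.

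6. Sleeve the plants, confirm their genotypes and harvest individually, particularly if a line might be segregating.

If nothing emerges, try nicking or removing the coats of imbibed seeds under a dissecting microscope, practising on spare seed first. Seedlings that green up but fail to root can sometimes be regenerated through callus. Before using the last seeds, ask former lab members and collaborators for duplicates, and keep failed material, as it may still yield DNA for identifying the allele.

Bulk up the rest of the collection over the coming months, starting with the weakest lines you care about.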